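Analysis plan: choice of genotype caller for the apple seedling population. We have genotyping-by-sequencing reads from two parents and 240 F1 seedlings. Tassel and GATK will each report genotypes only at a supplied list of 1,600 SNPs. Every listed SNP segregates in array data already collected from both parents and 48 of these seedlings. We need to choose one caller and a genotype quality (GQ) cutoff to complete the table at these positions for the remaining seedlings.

We will compare the callers directly at their shared, segregating markers.

That comparison can mislead when callers also discover SNPs. A caller that overcalls heterozygotes turns monomorphic sites into spurious rare-allele variants, even under a strict GQ cutoff, and a check confined to segregating markers never sees them. Discovery therefore requires sorting the whole output into Mendelian classes and counting errors in each. Here, every reported position is independently known to segregate in this family. No monomorphic site can enter the table, so the ordinary comparison covers the output we will use.

1. Confirm sample identities, and remove unrelated or poorly sequenced seedlings from both call sets.

2. Match reference coordinates, strand and allele coding between the sequencing and array data, so that bookkeeping differences are not counted as errors.

3. Filter each call set over a range of GQ cutoffs, because the same score means different things in different programs. At each cutoff, retain markers called in at least 80% of individuals and record the number of calls remaining.

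4. At markers retained by both callers, calculate discordance in the arrayed individuals as the number of calls disagreeing with the array divided by the number compared. Report false heterozygotes and false homozygotes separately. The array makes occasional errors too, so inspect markers at which both callers repeatedly disagree with it.

5. In the other seedlings, count genotypes that the parents could not have produced. This is a supporting check only, since a wrong call can still be compatible with the parents.

6. Plot discordance against retained calls. Select the caller and cutoff with the lowest discordance at a matched yield sufficient for the project.

7. Apply those settings to the whole family, and record the software version and filters.

The choice will apply to these 1,600 positions. Any later search for new SNPs will need its own evaluation.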